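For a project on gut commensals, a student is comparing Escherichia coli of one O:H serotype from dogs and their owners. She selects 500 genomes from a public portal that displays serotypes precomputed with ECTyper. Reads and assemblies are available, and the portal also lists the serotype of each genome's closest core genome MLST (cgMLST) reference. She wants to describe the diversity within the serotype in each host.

**Question 1. What should she do before measuring diversity, and why?**

She should run ECTyper herself on every genome. A stored call need not match a local run, possibly because versions, settings or inputs differ. If discrepancies mostly involve one related serotype, they add a whole foreign group to her diversity estimate. They would also make a second typing tool look mistaken when it recognised that group.

She should add a read-based caller, such as SerotypeFinder, and keep every source in its own column. For each pair, agreement equals matching calls divided by isolates compared. She should group conflicts by alternative serotype and antigen, count incomplete calls separately, and set aside probable mixtures showing multiple antigen types and contamination warnings.

**Question 2. Suppose one group receives a different H type locally, but its closest cgMLST reference has the original serotype. How should she decide?**

The reference's name cannot decide it, because close relatives can carry different flagellins. Seven-gene MLST may miss the difference too. She should obtain references for each alternative, preferably serologically confirmed, and build a fliC tree containing them, the disputed genomes and undisputed ones. An O conflict would need the O-antigen genes instead. Next she should cluster the actual cgMLST allele profiles and separately cluster gene presence and absence. When local calls, the antigen tree and clustering agree against the portal, she should relabel or exclude the group despite the reference's name.

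**Question 3. What remains uncertain afterwards?**

Groups that separate only by genome similarity stay unresolved, since one serotype can span several lineages. She should estimate diversity with and without them and seek antiserum confirmation where possible. Her search also missed true members listed under other names. Finally, agreement between programs measures concordance only. Discrepancies of a few percent are plausible in Salmonella, on limited evidence, so she must measure her own rate for E. coli.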